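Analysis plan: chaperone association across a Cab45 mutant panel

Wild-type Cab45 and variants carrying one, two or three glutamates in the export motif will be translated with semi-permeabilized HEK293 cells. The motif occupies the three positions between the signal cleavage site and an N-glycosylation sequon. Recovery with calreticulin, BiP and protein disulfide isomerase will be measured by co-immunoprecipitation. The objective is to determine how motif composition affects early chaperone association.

Primary comparisons will use a shared Asn-to-Gln sequon background. In this translation system, the triple substitution prevents Cab45 glycosylation while leaving signal cleavage intact. Because calreticulin binds glycans, comparison with glycosylated wild type could wrongly assign reduced recovery to the motif.

Glycan status will be measured for every variant, since acidic neighbors do not always prevent glycosylation and reports from different laboratories disagree. Proteinase K-protected material from the sequon-intact constructs will be run with and without PNGase F on one long gel, beside a sample without protease. A gel will be accepted only if digestion lowers wild type.

An equal shift will be scored as glycan retention. A reduced or absent shift with aligned digestion products will be scored as cleavage without the glycan. Unresolved variants will receive the latter score if they match their own Asn-to-Gln version and run below a cleavage-blocked Asn-to-Gln standard.

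Recovery will be normalized to protected input. Variants that retain the glycan will also be compared directly with wild type, and all others will be analyzed only in the glycan-free background.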